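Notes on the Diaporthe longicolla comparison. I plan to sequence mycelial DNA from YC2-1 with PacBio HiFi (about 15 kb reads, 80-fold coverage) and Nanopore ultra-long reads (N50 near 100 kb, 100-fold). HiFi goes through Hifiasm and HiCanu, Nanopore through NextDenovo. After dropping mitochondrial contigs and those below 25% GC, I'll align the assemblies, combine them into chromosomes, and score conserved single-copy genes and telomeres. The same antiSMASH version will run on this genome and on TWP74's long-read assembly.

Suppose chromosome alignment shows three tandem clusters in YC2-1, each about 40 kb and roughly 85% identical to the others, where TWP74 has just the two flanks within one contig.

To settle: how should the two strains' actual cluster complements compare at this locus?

YC2-1 should really carry three related clusters at this locus, and TWP74 none, a presence/absence difference of roughly 120 kb.

Could the assembler have manufactured the array by duplicating or misjoining related sequence? That happens when repeats are nearly identical and longer than the reads. At 85% identity, these copies differ at about one base in seven, so a 15 kb HiFi read holds roughly 2,000 distinguishing positions against a few tens of errors at most. Each read can be assigned to its own copy, and an artificial duplicate would be almost identical to its source. Nanopore reads with an N50 near 100 kb at 100-fold coverage will also cross whole clusters and their junctions many times, with some spanning the entire array.

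In TWP74, the flanks join within one long-read contig, so the missing sequence is not sitting in an assembly gap. The difference appears in the DNA alignment itself, independently of antiSMASH's boundary calls. I'll record three tandem clusters present in YC2-1 and absent from the corresponding TWP74 site.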